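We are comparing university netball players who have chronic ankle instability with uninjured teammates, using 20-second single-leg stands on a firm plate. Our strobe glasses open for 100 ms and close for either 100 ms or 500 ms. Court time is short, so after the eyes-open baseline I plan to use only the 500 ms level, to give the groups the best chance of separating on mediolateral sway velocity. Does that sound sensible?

Keep the 100 ms level. Longer closure hides more but also slows the flicker, so it need not be harder. Occlusion is closed time divided by cycle time, and frequency is one divided by cycle time in seconds. You have 50% at 5 Hz versus 83% at 1.7 Hz.

Expect uninjured players to sway similarly at both. Players with instability may sway more at the faster level, separating the groups better there. Evidence for that reversal is thin, so run both in counterbalanced order and test the group-by-setting interaction two-sided, treating settings as categories.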